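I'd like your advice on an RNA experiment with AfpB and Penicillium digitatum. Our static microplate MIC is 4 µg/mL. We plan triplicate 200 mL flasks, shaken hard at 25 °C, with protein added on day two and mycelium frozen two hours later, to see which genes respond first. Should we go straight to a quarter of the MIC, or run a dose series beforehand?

You are borrowing a dose from one culture format for use in another, and potency doesn't always survive such a move. With AfpB, for unknown reasons, about a sixtieth of the plate MIC can prevent growth in shaken flasks and leave nothing to extract.

That loss, however, comes from dosing at inoculation, when all the biomass has yet to form. Yours will have had two days to grow before it meets the protein.

Go straight to MIC/4, which is 1 µg/mL, or 200 µg per flask. Two-day-old mycelium responds transcriptionally to this dose within one to three hours, so don't be put off if it looks unchanged. Harvest treated and untreated flasks together at two hours, and report the result as the acute response.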